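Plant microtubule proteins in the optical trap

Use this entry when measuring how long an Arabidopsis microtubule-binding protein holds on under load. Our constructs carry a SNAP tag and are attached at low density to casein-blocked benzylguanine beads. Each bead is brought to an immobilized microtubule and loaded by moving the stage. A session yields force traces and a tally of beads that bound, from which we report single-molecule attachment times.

1. Make a parallel batch without benzylguanine, and give it identical blocking, full-length fusion protein, washes and testing. Such beads can still bind once, probably because protein adsorbs to the casein and tears away under load. Include protein-free beads for background sticking, but remember that neither they nor tag-only beads can reveal adsorbed fusion.

2. Log a bead as active only after two distinct loaded attachments. This is the most important rule, because accepting any attachment inflates the tally and admits times that anchor failure may have cut short. Record once-only beads in their own column, retain them in the total, and discard their times. Improve the washes or raise the threshold if the parallel batch passes.

3. Choose the observation time T using the event rate k of repeat binders. The chance of overlooking a real molecule is exp(−kT)(1 + kT), about 40% at kT = 2 and below 2% at kT = 6. Confirm microtubule contact throughout, since time out of contact offers no chance to bind.

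4. Lower the protein concentration until the active fraction f is roughly 0.1. Mean occupancy is λ = −ln(1 − f), so only 1 − λexp(−λ)/f, or about 5%, of active beads should carry several molecules. Repeat the calculation with once-only beads counted, to see whether the claim survives a cautious reading.

5. Gather tens of attachments per bead so that stepwise release has a chance to appear. Use times only from repeat binders that always let go in one step. Keep multistep beads in f and compare their share with the prediction, because it can reach 30% even at this dilution.

6. Before reporting, confirm that ligand-free beads almost never qualify, more protein gives more activity, and attachment times agree across beads. These checks test anchoring, specificity and uniformity, but do not establish that the protein is monomeric.

Do not apply step 2 to proteins that pulling alters irreversibly or that rebind too slowly to observe. Its support is qualitative and comes from one actin-binding protein, so always run step 1.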